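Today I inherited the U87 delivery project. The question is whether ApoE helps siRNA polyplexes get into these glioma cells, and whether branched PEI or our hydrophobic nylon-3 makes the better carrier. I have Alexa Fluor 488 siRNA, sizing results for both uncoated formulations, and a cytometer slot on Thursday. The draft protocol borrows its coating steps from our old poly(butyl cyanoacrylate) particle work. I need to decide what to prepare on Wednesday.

Those old particles were solid, so their polysorbate 80 precoat made sense. Mine are held together electrostatically, and the same step could leave uptake at background. Sizing and zeta potential would not warn me, and ApoE binding would actually look better. I will therefore add ApoE alone to the assembled polyplexes, at 12.5 µg/mL for one hour on the bench. I anticipate a small gain for PEI and a larger one for nylon-3. Support for this is limited, so Thursday's run will compare each with its uncoated counterpart and free siRNA, using trypan blue quenching.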